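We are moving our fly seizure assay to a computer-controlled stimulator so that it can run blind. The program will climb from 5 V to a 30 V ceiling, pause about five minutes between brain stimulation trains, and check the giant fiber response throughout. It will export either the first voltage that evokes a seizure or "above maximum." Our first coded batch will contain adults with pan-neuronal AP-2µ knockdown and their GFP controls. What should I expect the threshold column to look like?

Expect "above maximum" for most knockdown flies, making them look more resistant than the controls. Taking that label literally would probably overestimate their threshold, since most flies of this genotype seize by 30 V when the series begins at 20 V. The GFP control shifts the same way by a smaller amount, and the apparent resistance appears only with the low start.

The likely, though unconfirmed, reason is the schedule as a whole. By the time your program reaches 20 V, a fly will have had three weak trains, roughly 15 extra minutes on the mount and all the accompanying monitoring pulses. Automation and blinding remove none of these.

Have the software randomly allocate flies of each coded genotype to either 5–30 V or 20–30 V, in 5 V steps with five-minute pauses. Interleave the programs within sessions. Make the main output the fraction seizing by 30 V, which should agree between programs if thresholds are fixed. Export first-seizure voltage separately for low-start responders.

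Rename "above maximum" to "no seizure on this schedule," and report schedule dependence if the high start produces more seizures.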